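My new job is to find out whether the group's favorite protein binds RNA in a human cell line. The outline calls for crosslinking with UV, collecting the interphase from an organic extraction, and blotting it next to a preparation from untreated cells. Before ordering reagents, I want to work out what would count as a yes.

A darker UV lane won't count. Even β-tubulin can give one with no detectable RNA on it. I need to see that RNA is slowing my protein in the gel.

I'll order lithium chloride and precipitate the complexes twice, mixing gently and removing DNA in between. Matched aliquots will spend two hours at 37 °C with or without RNase, then run beside input and unirradiated material.

My yes will be a normal-mass band that digestion clearly boosts, only after UV. Anything less leaves binding unproven, and I'll turn to an independent assay in cells.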